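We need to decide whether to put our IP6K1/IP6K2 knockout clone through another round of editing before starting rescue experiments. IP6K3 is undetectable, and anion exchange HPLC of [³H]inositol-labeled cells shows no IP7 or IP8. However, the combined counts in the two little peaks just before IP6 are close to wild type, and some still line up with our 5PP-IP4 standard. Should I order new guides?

These data do not justify new guides. Your total combines an earlier peak, I(2,3,4,5,6)P5/I(1,2,4,5,6)P5, which can rise after IP6K loss, with the 5PP-IP4 peak, which can fall strongly. Integrate them separately and normalize to lipid counts. For the later peak, one minus the knockout-to-wild-type ratio estimates the IP6K-dependent share, assuming any co-eluting material stays constant. Measure this yourself, since the pattern is known from only one line. With IP6K3, IP7 and IP8 undetectable, a remnant alone does not imply surviving activity. Report it as unidentified and proceed with the rescue.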